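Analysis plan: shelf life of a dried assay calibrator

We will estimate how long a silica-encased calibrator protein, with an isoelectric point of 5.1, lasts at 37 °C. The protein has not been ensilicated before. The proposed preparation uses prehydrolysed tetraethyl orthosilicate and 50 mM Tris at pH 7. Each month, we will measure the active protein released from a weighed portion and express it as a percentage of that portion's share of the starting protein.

We will establish capture first, so that uncaptured protein is not counted as storage loss. Tris fails with the acidic antigen Ag85b, even fused to a basic domain, while glycine captures nearly all of it. Our calibrator may behave differently, so we will compare duplicate 1 mL reactions in Tris and in 50 mM glycine at pH 7.4.

Capture will equal input minus the protein assayed in the supernatant and wash, because precipitate alone proves nothing. If Tris leaves substantial protein behind and glycine captures it, we will switch. Shelf life will be calculated against measured day-zero recovery.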